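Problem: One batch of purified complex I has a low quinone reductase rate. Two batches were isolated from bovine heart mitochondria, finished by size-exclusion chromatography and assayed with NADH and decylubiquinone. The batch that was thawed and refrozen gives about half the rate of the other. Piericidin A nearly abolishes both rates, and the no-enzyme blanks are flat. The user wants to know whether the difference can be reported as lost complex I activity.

Yes, provided that it holds in replicate assays. NADH rates become misleading when the source organism has an alternative NADH dehydrogenase, NDH2, as the yeast Yarrowia lipolytica does. That enzyme can follow complex I through purification in variable amounts and reduce decylubiquinone even with piericidin present. Such preparations need deamino-NADH, which NDH2 essentially does not oxidize.

These batches came from cattle, and mammals lack NDH2. Keep using NADH.

1. Assay both batches on the same day with the same lipid, detergent and quinone stocks, with and without 1 µM piericidin A.
2. Start with 200 µM NADH and fit the linear decline in A340 minus A380.
3. Divide the absolute slope per minute by the product of 4.81 mM⁻¹ cm⁻¹, the path length in cm and the enzyme concentration in mg/mL. This gives µmol/min/mg.
4. Report the piericidin-sensitive rate for each batch.

Both rates stand well above their inhibited controls, so the comparison is meaningful. The assay shows that the refrozen batch is less active, although it does not identify the damage.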